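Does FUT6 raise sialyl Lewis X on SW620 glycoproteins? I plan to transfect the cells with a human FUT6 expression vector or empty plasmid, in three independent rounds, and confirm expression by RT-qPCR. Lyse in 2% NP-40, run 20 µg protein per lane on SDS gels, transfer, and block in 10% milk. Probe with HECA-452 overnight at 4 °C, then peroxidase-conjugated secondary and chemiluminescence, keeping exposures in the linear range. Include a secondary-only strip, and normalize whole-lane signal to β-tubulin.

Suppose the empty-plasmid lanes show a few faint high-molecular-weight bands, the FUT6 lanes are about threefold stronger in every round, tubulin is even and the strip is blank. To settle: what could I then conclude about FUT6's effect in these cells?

FUT6 is an α1,3-fucosyltransferase that adds fucose to sialylated type 2 lactosamine, the last step in making sialyl Lewis X. If the cells have spare acceptor chains and little of this activity, supplying the enzyme should turn faint staining into stronger staining, as seen here.

The point to weigh is that HECA-452 also recognizes the isomer sialyl Lewis A, which colon cancer cells can make. Could that account for the increase? It would require more α1,4-fucosylation of type 1 chains. That is the work of FUT3, and FUT6 has essentially no such activity. Some of the faint control signal could be sialyl Lewis A, but both sets of cells start with that background, and they differ by an enzyme that directly makes the X isomer. The cross-reactivity therefore does not change the interpretation.

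The controls support a real difference. Empty plasmid accounts for the transfection itself, even tubulin argues against unequal loading, and the blank strip shows that the signal depends on the primary antibody. With exposures in the linear range, a threefold change in each of three independent rounds is well beyond ordinary blot variation. Glycolipids run near the dye front, so the high-molecular-weight bands represent glycoproteins.

Whole-lane intensity sums the epitope over all its carriers and averages over the culture, including any cells that took up no plasmid. I will report it that way, giving the tubulin-normalized ratio for each round with the mean and spread.

With expression confirmed by RT-qPCR, I can conclude that FUT6 overexpression raises sialyl Lewis X on SW620 glycoproteins, measured as an approximately threefold increase in HECA-452 reactivity.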